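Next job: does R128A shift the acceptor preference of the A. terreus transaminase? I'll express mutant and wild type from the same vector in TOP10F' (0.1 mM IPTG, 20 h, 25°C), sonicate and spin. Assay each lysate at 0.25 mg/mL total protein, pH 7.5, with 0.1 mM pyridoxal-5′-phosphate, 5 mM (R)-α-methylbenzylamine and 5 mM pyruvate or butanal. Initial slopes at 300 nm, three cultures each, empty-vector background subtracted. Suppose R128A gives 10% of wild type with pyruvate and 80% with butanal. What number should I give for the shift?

Let's start with what an enzyme comparison normally relies on, which is a known amount of purified protein. Our lysates lack that, and R128A could easily change soluble expression severalfold. But each rate is enzyme concentration times activity per enzyme, and we test both acceptors with the same lysate. When we divide the butanal rate by the pyruvate rate, concentration cancels. Expression would have to differ between two aliquots of one lysate to fool us.

We also rely on the slope tracking acetophenone formation. Pyruvate absorbs a little at 300 nm, butanal can form an imine with the amine, and lysate has its own reactions. Empty-vector subtraction removes the shared drift, while acceptor-specific changes in signal per turnover cancel between mutant and wild type. With initial slopes clearly above background, little bias should remain.

So we take 0.80 divided by 0.10 and report an eightfold shift in preference towards butanal over pyruvate, relative to wild type, at 5 mM substrates and pH 7.5. We calculate the acceptor ratio within each culture to get the uncertainty. This is a shift in relative rates under those conditions, so it doesn't establish a kcat/Km ratio or mean that the mutant is faster on butanal than on pyruvate.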